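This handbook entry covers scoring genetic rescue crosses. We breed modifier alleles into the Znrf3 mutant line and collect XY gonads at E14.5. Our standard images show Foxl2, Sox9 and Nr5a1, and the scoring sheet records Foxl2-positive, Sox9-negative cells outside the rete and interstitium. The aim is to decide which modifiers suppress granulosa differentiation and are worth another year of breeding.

1. Add Pax8 to the panel before ranking modifiers. Mutant gonads accumulate supporting-like cells that express Foxl2, so an allele that merely reduces those cells could appear to suppress granulosa differentiation.
2. Set the Pax8 cutoff from negative-control background, using mesonephric tubules only to confirm staining. The supporting-like cells richest in Foxl2 have the least Pax8 and escape a high cutoff.
3. Score both poles, the centre and the mesonephric border separately. Pax8 expression reaches the ovarian poles, so masking the rete is insufficient.
4. Calculate 100 × Foxl2-positive cells lacking both Sox9 and Pax8 / gonadal somatic cells. Repeat with all Foxl2-positive, Sox9-negative cells. The gap indicates ambiguity without giving strict bounds, and a ranking that changes between versions should not guide breeding.
5. Confirm shortlisted modifiers by single-cell RNA sequencing of individual gonads, clustered with XX and XY controls matched for stage and strain. Count granulosa cells, supporting-like cells and precursors separately. The stain is unvalidated and no known marker cleanly distinguishes these types, so rankings are provisional until then.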